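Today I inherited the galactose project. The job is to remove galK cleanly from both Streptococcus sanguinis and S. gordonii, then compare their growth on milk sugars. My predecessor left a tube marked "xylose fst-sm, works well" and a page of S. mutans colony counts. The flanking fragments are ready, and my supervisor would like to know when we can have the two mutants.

I cannot give a date until I know which allele is in that tube. Good S. mutans counts fit either XylR(A7S) or XylR(A7T). In S. gordonii, though, the first barely selects and the second gives about a thousandfold reduction. A7T also looks better in S. sanguinis, but the evidence covers just one strain of each.

So I will sequence from repressor through toxin gene, including the promoter and ribosome binding site, and check both genomes for a matching antitoxin. Then I will put A7T and any alternatives into galK in each host. Cassettes that work elsewhere in S. sanguinis can fail at galK, so I will also build a second-locus control.

For several clones, uninduced CFU/mL divided by CFU/mL on 1% xylose gives me R. I need 1,000 or more, with healthy uninduced growth. A value near one sends me to another variant, while success only at the control locus implicates the site.

Only then will I attempt replacement, alongside a no-DNA control. Marker loss, sequencing, and complementation will come before any conclusions about growth.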